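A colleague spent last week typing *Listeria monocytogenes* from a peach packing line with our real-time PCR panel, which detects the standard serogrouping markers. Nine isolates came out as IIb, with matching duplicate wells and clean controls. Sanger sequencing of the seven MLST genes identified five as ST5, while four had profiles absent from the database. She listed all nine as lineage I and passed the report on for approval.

The serogroup calls are sound, but four of the lineage entries need more evidence. The IIb call rests on ORF2819, which some lineage III strains also carry. A probe detects that gene in them just as a gel would, so duplicates and controls cannot reveal a wrong lineage. Because lineage III can be common in fruit packinghouses, unfamiliar profiles from this line should be assigned from their sequences.

The five ST5 entries can stand, since that is an established lineage I type. For the others, I would ask for these revisions.

1. Change each entry for now to "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."
2. Find the closest known MLST profiles. An isolate matching a member of an established clonal complex at six loci joins that complex and normally takes its lineage. One that differs from every known type at two or more loci needs a tree.
3. Join that isolate's seven Sanger sequences in a fixed order, do the same for references from lineages I, II, III and IV, align them, and build a neighbor-joining tree. If genomes become available, core-genome MLST allele differences are the preferred input.
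4. Assign the lineage whose references it clearly groups with. Send it for genome sequencing if branch support is poor or individual genes point to different lineages.
5. Compare that assignment with the panel result. Where they conflict, report the lineage from the tree and keep "PCR serogroup IIb" in its own column, without converting it to a serotype.

All four may yet prove to be lineage I, as IIb isolates usually are. Evidence for the exception is too limited to supply an error rate, so only placing these isolates will show whether the draft has counted lineage III as lineage I.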